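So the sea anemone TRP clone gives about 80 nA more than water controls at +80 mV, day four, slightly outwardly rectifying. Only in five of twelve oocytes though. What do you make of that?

It could be weak expression, but I wouldn't call it a TRP current yet. Oocytes have their own outwardly rectifying currents, particularly calcium-activated chloride current, and these can easily vary by 80 nA at +80 mV. Plot all twelve cells against the individual controls, since the five may just be the top of one broad distribution.

If the clone is functional, the likeliest explanation is that it's mostly closed at rest, followed by too little reaching the surface. For the next batch, I'd do the following.

- Try to activate it, so that each cell is its own control. Run ramps from -100 to +100 mV while testing cooling to about 10 °C, warming to about 35 °C, and hypotonic solution. Choose chemicals by subfamily, with 100 to 300 µM AITC for a TRPA, or a few hundred µM 2-APB as a broader guess. Treat water controls identically.
- Find out what carries the current. Replacing sodium with NMDG should reduce inward cation current and shift reversal negative, although leak can do that too. Loss of outward current in gluconate points to chloride. Use agar bridges for that swap.
- See whether it follows RNA dose. Compare roughly 10 and 50 ng on days three to six, in oocytes from two frogs. Include an unrelated membrane protein, because expression itself can induce endogenous currents. If currents stay small, try about 90 ng and wait until day seven, with same-age controls since older cells get leaky. The TRP channel polycystin-2 can take that long to give measurable current, though yours may not behave the same way.
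- Check delivery with a tagged version and surface biotinylation. If there's little protein, try codon optimisation and a vector with Xenopus globin UTRs. If it's made but stays inside, try incubating at 14 to 16 °C.

If the current oocytes are still healthy, start with the stimuli and ion swaps today. A reversible, severalfold response absent from controls would be convincing. If two more batches give only this small difference, move to HEK cells and screen stimuli by calcium imaging, or coexpress a related anemone subunit in case it needs a partner.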